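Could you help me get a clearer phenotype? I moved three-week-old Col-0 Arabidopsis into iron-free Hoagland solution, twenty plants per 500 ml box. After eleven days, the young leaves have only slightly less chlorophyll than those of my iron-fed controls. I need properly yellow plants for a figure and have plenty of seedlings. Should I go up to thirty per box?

Adding plants to use up trace iron is the usual move, but it keeps leaves greener. Yellowing appears to come partly from manganese and zinc entering through the transporters that iron starvation induces, and crowding leaves each plant less of both. Yours have only 25 ml each.

Give each plant its own 400 ml, or at least 100 ml if space is tight, and replicate with more boxes. Leave out only iron, keeping manganese and zinc at full strength. Measure the improvement against iron-fed controls grown at the same density.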